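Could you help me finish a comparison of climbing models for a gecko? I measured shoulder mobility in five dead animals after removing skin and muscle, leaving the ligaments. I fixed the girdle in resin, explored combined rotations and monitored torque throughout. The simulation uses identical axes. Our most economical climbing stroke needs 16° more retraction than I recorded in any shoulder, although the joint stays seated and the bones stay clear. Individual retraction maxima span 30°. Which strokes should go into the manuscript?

A quick pass-or-fail screen would call your economical stroke impossible when geckos might use it. Living motion can exceed ligament-only measurements, and your 16° is smaller than the spread among your own animals.

List each shoulder's endpoints with the accompanying two rotations, since equal total excursions can conceal shifted ranges. Near the disputed retraction, examine coverage and stopping torque. Gentle handling or an immobilised girdle may have narrowed your range. Push harder if the tissue permits, dropping trials that loosen or tear it.

Then find the nearest measured pose using arccos((trace(AᵀB) − 1)/2), where A and B are rotation matrices. Compare that gap with how far each shoulder reaches beyond the other four. This will miss any restriction common to all five.

Above all, try to obtain biplanar X-ray video of complete climbing strides. Evidence on these overshoots is sparse, and live geckos are the best test.

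Meanwhile, present results under both measured and widened limits. If the gap resembles specimen variation, include the economical stroke as not excluded, pending confirmation in life.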